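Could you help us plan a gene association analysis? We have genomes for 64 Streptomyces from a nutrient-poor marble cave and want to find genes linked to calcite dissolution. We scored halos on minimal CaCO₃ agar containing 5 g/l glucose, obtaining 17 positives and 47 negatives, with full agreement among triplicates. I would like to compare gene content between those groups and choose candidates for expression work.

Check the labels before comparing genomes. Glucose can suppress dissolution by cave Streptomyces on minimal medium, despite promoting it on dilute nutrient agar. Many of your 47 negatives could be dissolvers, and triplicates would simply repeat the error. Your associations might then reflect the response to sugar.

1. Prepare sugar-free agar containing 2 g/l CaCO₃, 0.5 g/l L-asparagine, 0.5 g/l K₂HPO₄, 0.2 g/l MgSO₄·7H₂O, 0.01 g/l FeSO₄·7H₂O and 10 g/l agar. This is your primary assay.
2. Run all 64 on it and on an otherwise identical medium with 5 g/l glucose, beside sterile controls, for four weeks at 28°C. Enter growth and clearing independently.
3. Tally strains that clear only without glucose against those that clear only with it. Suppression has little documentation across caves, so this is your local check.
4. Define dissolvers as positive on either medium. The comparison group has no detectable dissolution on both and may still conceal some.
5. Then test gene associations, accounting for relatedness, and analyse the glucose response as a separate trait. Do the expression work on a medium that the chosen strain actually clears.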